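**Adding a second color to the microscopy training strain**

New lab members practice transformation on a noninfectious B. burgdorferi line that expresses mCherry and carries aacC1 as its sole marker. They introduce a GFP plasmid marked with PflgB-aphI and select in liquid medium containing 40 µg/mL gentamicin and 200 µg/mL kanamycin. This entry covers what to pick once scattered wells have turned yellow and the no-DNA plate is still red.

Wells turn yellow when growing cells acidify the medium. Untransformed cells can do this when a PflgB-aphI parent is selected with 40 µg/mL gentamicin, which is why such parents need at least 80. Here the parent carries aacC1, which does not raise kanamycin tolerance, so the standard doses stand.

1. Pick yellow wells containing motile spirochetes, since the red control indicates that selection held.
2. Passage them at the same doses to maintain both markers.
3. Confirm the GFP construct by routine PCR before freezing, so that stocks are verified.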